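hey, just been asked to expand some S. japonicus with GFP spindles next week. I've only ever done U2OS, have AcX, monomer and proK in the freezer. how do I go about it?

Your U2OS protocol should mostly carry over, but you need to remove the cell wall before gelling, because proK won't. Order the winemaking enzyme Lallzyme MMX now, since Zymolyase, even with lysing mix, can leave fission yeast septa undigested. I'd start with these pombe-style conditions:

1. Fix log-phase cells in 4% methanol-free formaldehyde for 15 to 20 minutes at growth temperature. Don't chill them first, as spindles depolymerize.
2. Wash into citrate/phosphate buffer with 1.2 M sorbitol, pH 5.8. Skip Triton permeabilization, which can cost signal.
3. Digest with 100 mg/mL Lallzyme at 30°C. Try 30, 60 and 120 minutes, checking for loss of calcofluor staining.
4. Wash gently, settle onto polylysine coverslips and anchor overnight in 0.1 mg/mL AcX.
5. Soak in cold monomer without initiator for 30 minutes, then gel as usual, adding 0.05% fresh glutathione to limit radical damage.
6. Digest with 8 U/mL proK at 37°C, comparing 45 minutes with two hours. Skip hot SDS, which kills GFP.
7. Expand in water and image that day.

Compare cell width with an unexpanded aliquot, because the gel can reach fourfold while the cells stay small. Pinched cells usually need more wall digestion, while uniformly small ones may need that or more proK. If they're full size but dim, shorten the proK or add a fluorescent GFP nanobody before AcX. Avoid protease inhibitors, since Lallzyme's own protease appears to help expansion when proK is minimal. Fix spare cells so you can retry straight away.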